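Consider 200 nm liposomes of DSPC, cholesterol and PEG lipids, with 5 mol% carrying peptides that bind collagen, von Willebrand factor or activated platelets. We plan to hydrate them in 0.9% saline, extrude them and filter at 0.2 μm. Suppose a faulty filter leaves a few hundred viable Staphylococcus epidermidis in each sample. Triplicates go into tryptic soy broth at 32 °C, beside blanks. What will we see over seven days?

Let's imagine we reach day seven with clean blanks and wrongly call these samples sterile. Blanks only show that the broth and handling added nothing, so we work backwards to what the liposomes could have done unseen.

The last step is reading the tubes. Vesicles of 200 nm scatter light, so we might dismiss growth as product haze. That would require broth that was already quite milky. At an ordinary dilution of tenfold or more, a full staphylococcal culture should stand out, and a day-zero photograph gives us the comparison.

One step earlier, could the particles have stopped growth? They would have to kill every one of a few hundred cells, or suppress them for a week in rich broth. DSPC, cholesterol and PEG lipids have no meaningful antibacterial activity here. The peptides are tethered adhesion ligands, with no indication of the strongly cationic, amphipathic character that disrupts bacterial membranes. Even if some bacteria stuck to them, those cells could still divide. Killing 90% would only delay visible growth by about three doublings, so this failure is very unlikely.

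We should therefore see all three contaminated tubes turn positive. Going from a few hundred cells to visible turbidity takes roughly twenty doublings, at something like an hour each, plus a lag. We expect cloudiness in one to two days, perhaps three, and persistent growth with sediment through day seven, while the blanks stay clear.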